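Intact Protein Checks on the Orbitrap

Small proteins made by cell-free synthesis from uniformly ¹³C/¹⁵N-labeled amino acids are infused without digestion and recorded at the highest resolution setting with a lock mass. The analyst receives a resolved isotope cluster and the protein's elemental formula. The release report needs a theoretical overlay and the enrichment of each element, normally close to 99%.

1. Make overlays with a direct centroid calculator such as js-emass. At these enrichments, MATLAB's isotopicdist with nothing but abundances adjusted can err by over 15 ppm, mimicking poor calibration.

2. Confirm that simulating full labeling raises the unlabeled monoisotopic mass by 1.0033548 Da per carbon and 0.9970349 Da per nitrogen. The error is too poorly characterized for a fixed correction.

3. Vary both enrichments to minimize normalized intensity RMSE, pairing peaks within 1 ppm, since heights alone barely distinguish the labels. If the spectrum lacks that accuracy, establish one enrichment separately.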